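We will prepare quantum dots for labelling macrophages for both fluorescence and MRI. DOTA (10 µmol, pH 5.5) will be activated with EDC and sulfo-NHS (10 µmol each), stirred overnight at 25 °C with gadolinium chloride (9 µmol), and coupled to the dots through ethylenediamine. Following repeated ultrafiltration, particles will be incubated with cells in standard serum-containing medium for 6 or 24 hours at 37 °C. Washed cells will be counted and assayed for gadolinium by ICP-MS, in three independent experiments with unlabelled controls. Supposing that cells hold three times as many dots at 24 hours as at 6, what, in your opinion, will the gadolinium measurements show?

Let's begin with what ICP-MS sees. It counts gadolinium atoms, whether chelated, free or precipitated, and regardless of whether the dots still fluoresce. Cells contain essentially none, so without uptake or binding we would see the unlabelled baseline. Our signal should be dots per cell multiplied by gadolinium per dot.

Could that second term fall because coupling weakens the chelate? Converting one arm to an amide lowers thermodynamic stability, but the macrocycle remains very slow to release its metal. To turn a threefold rise into even a twofold one, we would have to lose a third of the gadolinium between the time points. Displacement by zinc over a day should be far smaller, even in lysosomes, and released metal would still count unless it left the cell.

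Could gadolinium arrive without dots? Unchelated metal can form phosphate particles in medium, which macrophages ingest. However, we have a slight excess of DOTA, overnight complexation and repeated ultrafiltration. Provided the pH holds during complexation, carryover should be minor. Some activated ester will hydrolyse overnight, but that lowers the loading equally for both time points, and the uncoupled chelate washes out. If coupling failed altogether, we would expect little gadolinium at either time. Assaying the purified dots and final filtrate would give us the loading and carryover.

We should therefore find roughly three times as much gadolinium per cell at 24 hours as at 6, with controls near background. MRI contrast need not triple, because it also depends on water access to the chelates inside vesicles.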